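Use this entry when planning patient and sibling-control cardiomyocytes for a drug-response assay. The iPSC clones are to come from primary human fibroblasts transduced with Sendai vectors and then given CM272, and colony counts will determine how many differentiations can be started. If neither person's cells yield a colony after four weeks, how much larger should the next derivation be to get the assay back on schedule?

A larger derivation will not rescue the assay. Human fibroblasts exposed to CM272 after Sendai transduction form no iPSC colonies, regardless of how many wells are seeded. Blank plates under these conditions are also no evidence that the family's cells resist reprogramming.

Return to untreated fibroblast stocks and choose one route for both people, so that the cardiomyocyte comparison is not confounded by derivation method. The simplest is to repeat Sendai with the drug omitted.

To benefit from CM272, use a different vector. It approximately triples colony yield with doxycycline-inducible lentivirus, where transduced cells receive 200 nM for the 48 hours preceding induction, but you must accept integration. It also improves reprogramming with episomal plasmids, which avoid that drawback. Add it after transfection and tune the treatment, starting from the lentiviral dose and duration.

Allow roughly another month for colonies, plus expansion, quality checks and cardiac differentiation. Unless you have a reason to switch vectors, restart both cultures now with Sendai alone and date the assay from that restart.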